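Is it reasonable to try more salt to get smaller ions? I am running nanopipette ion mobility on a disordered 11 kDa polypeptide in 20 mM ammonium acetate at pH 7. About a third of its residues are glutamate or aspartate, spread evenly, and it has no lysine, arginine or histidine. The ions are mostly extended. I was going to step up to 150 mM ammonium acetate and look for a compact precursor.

Yes, go ahead. Raising ionic strength backfires when attraction between positive and negative regions holds a disordered chain compact, since screening releases it and gives more highly charged, extended ions. Your chain has no positive region. Its charges mainly repel one another, so screening should let it contract.

Run your concentration series with the same emitter size and gentle source settings. Contraction in solution need not carry over fully to the ions, so compare compact fractions across all charge states, weighted by intensity. Then pick an intense, low-charge ion whose mobility is compact.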